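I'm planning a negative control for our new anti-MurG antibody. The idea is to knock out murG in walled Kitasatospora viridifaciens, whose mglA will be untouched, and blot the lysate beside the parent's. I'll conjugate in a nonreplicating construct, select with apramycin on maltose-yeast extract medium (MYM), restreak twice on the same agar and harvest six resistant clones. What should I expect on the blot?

Your control assumes that a mutant with a backup enzyme can be isolated wherever it could later live. But becoming a mutant is a hurdle of its own. If the plate doesn't let cells clear it, the survivors are those that acquired resistance while keeping the gene.

I would therefore expect MurG in all six lanes. Your clones will probably carry the whole plasmid from a single crossover, or retain an intact gene on some of their multiple chromosomes. A good antibody would give a band in the supposed knockout, and you might discard it as nonspecific.

In this organism, murG deletions aren't recovered on MYM, despite growing normally on it once you have them. They can be obtained on high-sucrose L-phase medium (LPMA). That couldn't be guessed from the mutant's appearance, and why it works remains open.

Plate on LPMA, with its 20% sucrose, 25 mM magnesium chloride and 5% horse serum, at 30°C. After roughly 20 hours, overlay with apramycin at 50 µg/mL plus nalidixic acid to remove the donor. Do your restreaks on LPMA until you have resistant clones without the backbone, and use sensitive PCR to exclude any remaining murG. Then shift them promptly to MYM and grow the material for your blot.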